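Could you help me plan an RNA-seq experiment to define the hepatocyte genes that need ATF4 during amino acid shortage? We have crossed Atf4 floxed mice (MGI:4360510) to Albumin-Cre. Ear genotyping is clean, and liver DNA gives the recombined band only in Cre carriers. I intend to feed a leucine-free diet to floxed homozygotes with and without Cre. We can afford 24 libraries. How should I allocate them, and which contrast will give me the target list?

Hold the libraries until you know that your controls make ATF4. MGI:4360510 has been reported to act as a null without Cre, because its loxP cassette disrupts the splice donor after exon 1. Your contrast could compare two deficient livers and miss nearly every target, even with perfect PCR results. The evidence is limited to one colony, with protein examined only in sensory ganglia, but assume liver is affected until you have checked.

1. Ask the supplier for comparisons with wild types, and read later users' methods sections.
2. Sequence across both insertions and align them with wild-type Atf4, paying particular attention to that donor.
3. Intercross Cre-negative heterozygotes. Test the homozygote fraction at weaning against 25%, and watch for small eyes, low weight and deaths.
4. Run the deciding comparison. Give the diet to wild-type and homozygous littermates, all without Cre, and blot liver for ATF4. Resting liver has too little to be informative. Subtract background, normalize to loading, and divide the induced homozygote signal by the induced wild-type signal. Judge any shortfall against the spread among wild types.
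5. Confirm the stimulus with eIF2α phosphorylation, which lies upstream of ATF4. Measure a target such as Asns, and examine Atf4 splicing by RT-PCR. If induced wild types have no ATF4 band, fix the assay first.

If the ratio is near one, the mice are normal and Cre removes the protein, use six animals in each combination of Cre status and diet, and test the genotype-by-diet interaction. An intermediate ratio means you need wild-type groups on both diets as well.

If the ratio is near zero, no allocation will yield a hepatocyte-specific list. Move to a validated allele or hepatocyte-targeted knockdown. You could still sequence homozygotes against wild-type littermates, but that list would describe the liver's response to losing ATF4 throughout the body.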